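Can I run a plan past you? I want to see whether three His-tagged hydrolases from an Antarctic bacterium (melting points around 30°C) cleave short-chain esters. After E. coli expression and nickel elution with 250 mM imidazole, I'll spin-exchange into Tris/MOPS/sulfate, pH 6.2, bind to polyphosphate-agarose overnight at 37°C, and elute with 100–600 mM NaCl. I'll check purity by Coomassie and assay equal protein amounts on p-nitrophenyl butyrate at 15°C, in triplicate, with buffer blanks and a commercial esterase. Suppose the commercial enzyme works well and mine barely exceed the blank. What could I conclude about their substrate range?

The yellow signal reports released p-nitrophenolate, so a rate above the blank requires both an acceptable substrate and folded enzyme. The commercial esterase shows that the substrate and detection work, but it has not been through this purification. Coomassie staining and protein assays count inactive protein just as readily as active protein.

The decisive step is overnight binding at 37°C, about 7°C above the melting points. Most molecules would be unfolded for many hours, allowing aggregation and misfolding that cooling to 15°C is unlikely to reverse. Cold-adapted enzymes often lose activity even below their melting points. Polyphosphate can keep unfolded proteins soluble, but that does not ensure recovery of activity. Heat-inactivated protein would give exactly the near-blank result described.

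The charged resin, pH 6.2 and salt elution could also cause damage, but mildly acidic buffer and 100–600 mM NaCl are ordinary chromatography conditions. They are unlikely to abolish the activity of all three enzymes and are minor concerns beside the temperature.

Nothing could therefore be concluded about substrate range, because the likeliest explanation is thermal inactivation during purification. Binding and elution should be done at about 4°C, with expression at roughly 15–18°C. Assaying a buffer-exchanged nickel eluate alongside aliquots held overnight at 4°C and 37°C would locate the loss, with an empty-vector preparation controlling for host esterases. If cold-handled, demonstrably folded enzymes remain inactive, that would apply only to p-nitrophenyl butyrate under these conditions, and acetate, propionate and other esters would still need testing.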